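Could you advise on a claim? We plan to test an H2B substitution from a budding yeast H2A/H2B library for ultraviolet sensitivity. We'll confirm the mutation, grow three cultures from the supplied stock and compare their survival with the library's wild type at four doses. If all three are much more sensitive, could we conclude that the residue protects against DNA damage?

Your three cultures share one history. Anything their ancestor acquired will recur in each and look like a reproducible effect of the mutation. Fly researchers face this when a control stock dies early, probably from an unnoticed virus, and a mutant seems long-lived in every cohort. Your stock could similarly exaggerate or hide the residue's contribution.

In the related H3/H4 libraries, strains may become diploid yet still mate, and strong phenotypes can vanish or worsen on rebuilding. For H2B that is only a suspicion, but for now you could claim just that this strain is sensitive. Check ploidy by flow cytometry before any cross. Integrate mutant and wild-type alleles into a fresh haploid, test several independent isolates with and without irradiation, and credit the residue if sensitivity recurs and segregates with it.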